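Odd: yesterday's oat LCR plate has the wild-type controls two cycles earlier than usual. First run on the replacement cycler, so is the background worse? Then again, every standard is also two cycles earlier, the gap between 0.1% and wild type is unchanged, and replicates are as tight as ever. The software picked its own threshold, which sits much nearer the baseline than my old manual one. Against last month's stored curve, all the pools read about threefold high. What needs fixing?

Only the analysis needs fixing, and your background is no worse. A lower threshold is crossed earlier by every curve, which explains why standards and wild type moved together. The unchanged gap between 0.1% and wild type shows that discrimination is intact.

The pools read high because you compared them with a curve made at another threshold on another instrument. Two cycles at roughly 1.7 to 1.8-fold amplification per cycle gives just about your threefold error.

Reanalyse yesterday's plate against its own standards. Check that the baseline window ends a few cycles before the earliest curve rises, then set one threshold for all wells, clear of the noise and where the curves run parallel on a log plot. Don't simply copy the old threshold value, since fluorescence scales differ between machines. Some offset may remain from the new optics or block, which is harmless when standards and samples share it.

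The pools should return to their expected values without a rerun. If they still read high against the same plate's standards, check the assigned standard values and repeat a previously measured pool before accepting the increase as real.

Save the new settings as a template, retire the stored curve and keep standards on every plate. Any fixed cycle cutoff for positives is best redefined relative to that plate's wild-type controls.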